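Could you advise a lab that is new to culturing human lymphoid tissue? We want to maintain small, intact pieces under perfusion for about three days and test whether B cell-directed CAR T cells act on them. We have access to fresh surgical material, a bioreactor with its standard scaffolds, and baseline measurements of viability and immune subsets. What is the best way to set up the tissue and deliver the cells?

Embed the tissue, using 300 µL of 0.5% agarose at 40 °C per four 3 mm cubes, and perfuse once it sets. Standard collagen sponges let lymphocytes drift away and leave the tissue less viable.

After one day, put the CAR T cells straight into the circulating medium. Pore size would predict exclusion, yet enough get into embedded tissue to reduce live B cells two days later. Expect sparse entry, and judge depletion against an untransduced control. Independent confirmation is lacking here, so measure the benefit in a small pilot.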